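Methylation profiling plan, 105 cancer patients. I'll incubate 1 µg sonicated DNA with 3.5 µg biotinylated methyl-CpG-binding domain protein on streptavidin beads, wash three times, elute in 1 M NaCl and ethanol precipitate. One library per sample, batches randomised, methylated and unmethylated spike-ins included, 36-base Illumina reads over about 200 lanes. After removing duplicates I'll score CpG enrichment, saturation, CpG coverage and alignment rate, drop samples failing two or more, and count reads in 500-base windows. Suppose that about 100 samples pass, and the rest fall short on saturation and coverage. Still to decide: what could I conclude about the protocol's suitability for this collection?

The way those five or so samples fail is informative. Saturation and CpG coverage both depend on the number of unique aligned reads, so failing both probably reflects one problem, a shallow or low-complexity library. Acceptable enrichment and alignment argue against failed capture.

One-off library or sequencing faults could therefore be costing you usable patient DNA. At about 5% of the collection, however, that would not change the verdict on the protocol, and it would matter for bias mainly if the failures were concentrated in a small clinical subgroup. Low read counts with few duplicates would call for more sequencing, whereas high duplication would call for a fresh capture and library.

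You could conclude that the protocol suits this collection, giving data that meet your criteria for about 95% of patients, with the spike-ins providing an independent check on methylation-specific capture. That conclusion covers relative regional methylation, weighted towards CpG-rich DNA, which is what this capture and 500-base windows are meant to measure. Go ahead with the passing samples, report the exclusions, and repeat the failures if DNA remains, without assuming that those specimens were poor.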